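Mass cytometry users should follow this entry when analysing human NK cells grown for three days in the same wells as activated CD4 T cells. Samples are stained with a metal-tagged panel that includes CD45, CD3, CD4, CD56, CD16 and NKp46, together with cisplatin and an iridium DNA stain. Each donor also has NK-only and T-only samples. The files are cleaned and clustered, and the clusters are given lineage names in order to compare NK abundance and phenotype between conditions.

1. Treat with EDTA and pipette before staining, then gate live singlets closely on cisplatin, DNA and event length. Cell pairs can mimic a mixed phenotype.
2. Leave CD3 and CD4 out of the initial cleanup. NK cells can collect CD3 from T cells they contact, and even the main NK cluster may be CD4-dim. Filtering on these channels undercounts NK cells and probably removes those that were helped.
3. Name clusters NK when they express CD56 with NKp46 or CD16, since some activated T cells have CD56 alone.
4. Inspect CD3 and CD4 afterwards, using T cells in the same sample as the reference. Accept dim signal and exclude T-level signal. NK-only samples put the cutoff too low, while brightness for both lineages suggests doublets.
5. Apply this definition throughout, and report 1 − (strict count/inclusive count) per donor to show what a negative gate would discard.
6. Verify doubtful populations by fluorescence cytometry of a parallel culture with dye-labelled NK cells, because the marker-only definition is not well validated and CD4 transfer is inferred.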